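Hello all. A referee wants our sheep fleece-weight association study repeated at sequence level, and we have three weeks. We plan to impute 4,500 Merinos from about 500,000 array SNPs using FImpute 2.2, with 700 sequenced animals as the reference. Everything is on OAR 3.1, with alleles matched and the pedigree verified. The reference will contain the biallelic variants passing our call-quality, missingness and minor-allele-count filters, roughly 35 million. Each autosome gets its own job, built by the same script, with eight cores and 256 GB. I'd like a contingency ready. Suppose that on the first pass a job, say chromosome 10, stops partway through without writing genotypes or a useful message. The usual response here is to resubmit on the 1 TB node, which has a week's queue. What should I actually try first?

Before spending a third of our time in a queue, we should see whether memory is a likely cause. Chromosome 10 is roughly 3.5% of the sheep autosomal genome, so assuming even density we have about 1.2 million variants. Across 5,200 animals, that is about 6 billion genotypes. At an assumed one to four bytes each, we need 6 to 25 GB per copy, leaving room for several working copies in 256 GB. We cannot exclude memory exhaustion, but a silent stop is weak evidence for it.

Could the inputs be at fault? We have one assembly, matched alleles, biallelic variants and a verified pedigree, which removes the usual suspects. A general scripting mistake should also affect the other jobs, probably at startup.

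What has changed most is the scale we are asking of the program. FImpute 2.2 was built around array data, with tens of thousands of markers per chromosome, and we are giving it over a million. Our genotype count exceeds the roughly 2.1 billion that a signed 32-bit index can address. We do not know its internals, but an indexing or fixed-size limit is a real risk, and extra RAM would not cure it. If chromosome 1, about three times longer, finishes, then both total memory and a simple size ceiling become unlikely, and we would suspect a troublesome local stretch. Smaller pieces help in each case, because they cut memory, avoid size limits and isolate a bad region. They can cost accuracy at the edges, but with our dense array, overlaps should keep that small.

So we should first rerun the chromosome on the ordinary nodes in segments of about 5 Mb, with an extra 1 Mb on each side that we discard when joining them, keeping all animals in every job. That gives roughly 100,000 variants per run. We can be fairly confident in this first move, though less so about the cause, and we should test the splitting script on one segment now so that it is ready.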